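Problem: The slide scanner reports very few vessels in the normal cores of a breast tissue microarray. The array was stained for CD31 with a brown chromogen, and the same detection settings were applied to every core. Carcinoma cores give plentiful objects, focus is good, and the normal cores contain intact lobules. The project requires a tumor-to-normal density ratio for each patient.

Possible cause: The software may have nothing to detect. Most normal lobular capillaries can lack visible CD31 and von Willebrand factor while expressing CD36. Carcinoma vessels typically display CD31 with little CD36.

Remedy: Run two-channel CD31/CD36 fluorescence on the next array section. Mask adipocytes, combine the channels, and count each vascular object once per stromal area. Before accepting CD36-only objects, inspect a sample for enclosed red cells, laminin sheaths, and connections to CD31-positive vessels.

Check: Not every laboratory sees this pattern, so measure what fraction CD31 misses in each core type.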